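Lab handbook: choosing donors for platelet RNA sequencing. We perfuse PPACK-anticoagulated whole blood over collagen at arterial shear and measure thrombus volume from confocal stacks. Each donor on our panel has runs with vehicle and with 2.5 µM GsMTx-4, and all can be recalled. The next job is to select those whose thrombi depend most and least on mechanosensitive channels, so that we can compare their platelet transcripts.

Most people would first rank donors by inhibition relative to vehicle. However, this GsMTx-4 dose also cuts P2X1 calcium responses by about 40%. Because that ATP-gated channel supports thrombus growth, donors could rank highly through their reliance on ATP signalling.

1. Confirm that 1 µM NF449 abolishes calcium responses to 10 µM α,β-methylene ATP, because the P2X1 block must be complete. Use washed, Fura-2-loaded platelets with external calcium and 0.32 U/mL apyrase to prevent desensitisation. Test GsMTx-4 alongside.
2. Divide each fresh donation into vehicle (C), GsMTx-4 (G), 1 µM NF449 (N) and both (NG), matching solvents so that only the drugs differ.
3. Rank donors by 100 × (1 − NG/N). This step matters most, since P2X1 is silent on both sides.
4. Record 100 × (N − NG)/C too, because the share of untreated volume can differ considerably.
5. Repeat the extreme donors before sequencing, because thrombus volumes are variable.

Label the trait P2X1-independent GsMTx-4 sensitivity. Calling it Piezo1 activity would require genetic evidence.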